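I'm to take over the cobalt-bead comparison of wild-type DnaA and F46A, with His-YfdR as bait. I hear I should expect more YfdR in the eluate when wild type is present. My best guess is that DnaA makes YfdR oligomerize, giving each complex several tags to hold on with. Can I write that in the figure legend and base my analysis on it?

No, that mechanism is unproven. I can say that wild-type DnaA brings back extra YfdR, that F46A doesn't, and that the increase needs the Phe46-dependent interaction. Oligomerization might explain it, but so might a shape change or DnaA touching the beads.

My analysis needs none of those explanations. Dividing by eluted YfdR would mask part of F46A's deficit whichever applies. I'll use 10 pmol of bait with 20 pmol of either variant, quantify against standards, subtract DnaA recovered without bait, and compare what remains. YfdR recovery will get its own panel.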